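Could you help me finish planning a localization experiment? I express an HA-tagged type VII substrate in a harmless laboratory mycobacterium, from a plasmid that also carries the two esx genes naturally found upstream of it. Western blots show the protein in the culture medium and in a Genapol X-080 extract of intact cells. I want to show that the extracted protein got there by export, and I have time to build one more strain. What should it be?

Delete both esx genes from the plasmid, preserving the promoter and the substrate's ribosome-binding site, coding region and tag. The usual choice, a secretion motif mutation, can stop release into the medium while leaving the Genapol band undiminished. Removing the pair can eliminate both signals.

Blot whole cells, supernatant, extract and extracted pellet from both strains, including lysis and endogenous surface markers. Accept the control if the substrate is clearly present in cells but absent from extract and supernatant. The evidence for this choice is thin, so these blots are your check.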